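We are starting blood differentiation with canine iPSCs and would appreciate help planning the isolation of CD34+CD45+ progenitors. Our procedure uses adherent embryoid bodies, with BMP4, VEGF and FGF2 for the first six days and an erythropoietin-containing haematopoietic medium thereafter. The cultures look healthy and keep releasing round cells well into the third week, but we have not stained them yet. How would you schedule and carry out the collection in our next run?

Aim to harvest seven days after plating, with day 6 as your alternative, and check the neighbouring days at 24-hour intervals.

The opportunity is brief. CD34+ endothelial-like cells build up over days 3–5, and cells bearing both markers are clearest on days 6–7, just as the second medium goes on. By day 9, they may no longer be detectable. The continuing release you see becomes overwhelmingly erythroid, so choosing the fullest wells, or borrowing the human convention of day 12, puts you too late.

1. Fix your numbering so that aggregation is day −1 and plating is day 0.
2. Reserve pilot wells for every day from 5 through 9. Count and stain the suspended and adherent cells as separate samples.
3. For each sample, calculate progenitors per well as the viable cell number multiplied by the proportion that is CD34+CD45+. Choose the day with the largest total. It will probably fall about a day after round cells first become visible.
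4. Scale the main run by increasing the number of wells. If you have only one sorter session, start cultures on three consecutive days so that they reach days 6, 7 and 8 together.
5. Save the suspended cells when changing medium on day 6. At collection, merge them with gently dissociated adherent cells unless your pilot indicates otherwise. Emerging progenitors may still be attached, although the best fraction has not been determined.
6. Exclude dead cells and doublets, and require both markers, since either alone includes unwanted cells.
7. Assess a portion after 14 days in methylcellulose. Small erythroid colonies should predominate, possibly alongside macrophage and mixed ones. Report the product as primitive-like progenitors.

Treat these dates as a starting point, since they derive from a single protocol and apparently a single line. Map the window again if you change lines, use stromal co-culture, omit erythropoietin, or promote definitive haematopoiesis with Wnt activation and Activin inhibition.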